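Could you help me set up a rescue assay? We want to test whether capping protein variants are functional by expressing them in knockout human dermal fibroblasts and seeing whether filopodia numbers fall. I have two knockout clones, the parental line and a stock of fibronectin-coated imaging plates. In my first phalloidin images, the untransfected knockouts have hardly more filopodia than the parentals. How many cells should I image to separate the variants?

Settle the substrate before the sample size, because you currently have almost no phenotype to rescue. Fibronectin may be concealing it. Mouse knockout fibroblasts respond to that coating with excess stress fibers and adhesions, and show their abundant filopodia when attachment is weaker. You will need to verify this in human cells.

1. Seed both clones and the parentals thinly on uncoated glass, poly-L-lysine and your present coating. This comparison matters most. Use one serum concentration everywhere.
2. Pilot the timing, and choose the first point at which all lines are attached and parental spreading has leveled off.
3. Apply prewarmed 4% paraformaldehyde for 20 minutes, pipetting gently to preserve loosely attached cells.
4. Label actin and vinculin, and count filopodia in unsaturated confocal projections. Big adhesions and dense fibers with few filopodia would suggest masking.
5. Work out each clone's excess over the parentals within each surface, then compare surfaces. Film the weakly attached cells to exclude retraction fibers.

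Test your variants where both clones show a reproducible excess, and use the variability there to choose your sample size. Report any rescue as applying to that substrate.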